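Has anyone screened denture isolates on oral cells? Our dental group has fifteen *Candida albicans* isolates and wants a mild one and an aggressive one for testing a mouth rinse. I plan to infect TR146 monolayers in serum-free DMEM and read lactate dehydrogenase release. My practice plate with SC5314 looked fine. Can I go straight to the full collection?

Compare media first. SC5314 makes damaging hyphae in serum-free DMEM, whereas most vaginal isolates filament poorly there and can seem harmless. RPMI-1640 reveals their damage, but whether that holds for oral isolates on TR146 is uncertain.

Run several isolates, SC5314, and uninfected wells in each medium, without serum or phenol red. Start at one yeast per 100 cells for 24 hours. Check hyphae and monolayer health, then subtract each medium's own background. Screen in the medium that your cells tolerate and in which the denture isolates themselves give reproducible signals.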